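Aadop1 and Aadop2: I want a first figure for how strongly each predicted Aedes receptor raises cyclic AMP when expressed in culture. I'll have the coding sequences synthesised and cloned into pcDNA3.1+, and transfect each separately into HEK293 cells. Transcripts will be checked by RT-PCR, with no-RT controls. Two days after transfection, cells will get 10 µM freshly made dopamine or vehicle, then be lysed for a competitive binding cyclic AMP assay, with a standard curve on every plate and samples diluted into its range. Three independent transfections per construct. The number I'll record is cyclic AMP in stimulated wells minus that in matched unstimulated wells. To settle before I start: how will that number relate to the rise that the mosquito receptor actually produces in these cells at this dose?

Your subtraction removes resting cyclic AMP but retains anything dopamine does through the cells' own receptors. HEK293 cells have β2-adrenergic receptors, although dopamine is a weak agonist there, generally needing tens to hundreds of micromolar. As rough estimates, resting cyclic AMP might be 5 pmol per million cells, the host response at 10 µM might add zero to a few, and a working, overexpressed Gs-coupled receptor might add 50 to several hundred. Background would then be a few percent, perhaps a tenth, and would dominate only if a construct barely worked.

Dopamine supply should hold up. Half a millilitre contains 5 nmol, against roughly 0.3 pmol of receptor for 200,000 cells carrying a million copies each. Oxidation in warm medium takes tens of minutes to hours, while cyclic AMP rises within minutes. With likely half-maximal concentrations in the nanomolar to submicromolar range, even losing half the dose would change little. Dilution into the standard curve deals with assay saturation.

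Phosphodiesterases turn cyclic AMP over within roughly seconds to minutes, and desensitisation develops over minutes to tens of minutes. These make the result depend on when you lyse, but they are part of the real response in these cells. Use a fixed exposure of about 10 to 15 minutes and a lysis that stops enzyme activity promptly.

Your number should therefore be a good first measure of the dopamine-evoked rise produced by each mosquito receptor, at most slightly inflated by the host response if the receptor works well. It is an average over transfected and untransfected cells, excludes any constitutive activity, and reflects each construct's expression level. Empty-vector wells with and without dopamine would quantify the small background, which matters mainly if either response turns out weak.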